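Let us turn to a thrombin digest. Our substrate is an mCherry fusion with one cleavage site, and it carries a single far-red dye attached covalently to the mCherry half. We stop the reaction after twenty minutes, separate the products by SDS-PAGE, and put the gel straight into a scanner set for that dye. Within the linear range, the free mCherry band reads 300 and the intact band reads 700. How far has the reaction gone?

Had these bands come from an anti-mCherry Western, you would have reason to hesitate. After transfer and antibody detection, free mCherry can register much more weakly than its parent, hiding most of the cleavage. But look at what we measured. The proteins are still in the gel, and a molecule in either band carries the same single dye. Signal therefore tracks molecule number equally in both. Go ahead and divide product by total. Three hundred over one thousand gives 30% cleaved, and you need no correction.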